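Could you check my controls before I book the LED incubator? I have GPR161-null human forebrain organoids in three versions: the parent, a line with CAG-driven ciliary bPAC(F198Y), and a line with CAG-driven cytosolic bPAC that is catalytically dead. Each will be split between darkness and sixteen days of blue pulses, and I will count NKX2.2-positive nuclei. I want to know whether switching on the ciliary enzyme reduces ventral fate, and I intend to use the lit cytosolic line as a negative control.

The usual approach is to count the lit cytosolic line as a negative control, and its flaw is that a working cytosolic cyclase can itself dorsalise these organoids. With strong expression and prolonged illumination, cAMP made outside the cilium can suppress the GPR161-null phenotype, much as forskolin does. That requires an enzyme that makes cAMP. Yours is catalytically dead, so the problem does not arise and you can use the control as planned.

1. Write down your prediction. The parent and the cytosolic line should remain strongly ventral in light and darkness. The dark ciliary line should be similar or somewhat less ventral, and the lit ciliary line should have the fewest NKX2.2-positive cells.

2. Run all six groups side by side in independent differentiations. Handle them under 660 nm light, and compare the dark ciliary line with the parent to detect residual activity.

3. Start at 470 nm, with one 100 ms pulse every two minutes. Pulses of 500 ms can impair viability. The lit parent and lit cytosolic line will reveal any effect of the illumination itself.

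4. Calculate the NKX2.2-positive fraction for each organoid, then take the mean in darkness minus the mean in light for each line. Subtract the control's change from the ciliary line's change. Report this construct-by-light interaction with a confidence interval, allowing for differentiation batch.

5. Stain neighbouring sections for NKX2.1 and PAX6, scoring each separately, since losing a ventral marker does not guarantee gaining a dorsal one. Include FOXA2 and GSX2 to identify the region you have grown.

A clearly larger reduction in the ciliary line will answer your question by showing that activating the ciliary enzyme is sufficient to reduce ventral fate. Word the conclusion that way, since this design does not ask whether cAMP made elsewhere would also work.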